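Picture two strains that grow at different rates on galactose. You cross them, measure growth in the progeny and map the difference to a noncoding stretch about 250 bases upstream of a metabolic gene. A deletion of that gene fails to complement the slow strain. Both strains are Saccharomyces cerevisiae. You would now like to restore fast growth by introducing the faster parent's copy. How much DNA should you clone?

A map shows where parents differ, and it is silent about regulatory DNA they share. In an animal, that shared DNA can lie tens of kilobases away, so a variant outside a gene may justify starting with long, overlapping clones. But this is budding yeast, where promoter elements generally act within several hundred bases, and our variant sits in an ordinary promoter position. Clone the gene with its upstream intergenic region and terminator into a centromeric plasmid. Then compare growth against the slow allele and empty vector, using several transformants.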